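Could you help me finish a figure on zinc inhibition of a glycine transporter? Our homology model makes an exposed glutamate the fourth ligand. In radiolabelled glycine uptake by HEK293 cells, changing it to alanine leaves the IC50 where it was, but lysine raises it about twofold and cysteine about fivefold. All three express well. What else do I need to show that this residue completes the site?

Most people would repeat the lysine and cysteine titrations until the shifts were convincing, then suggest that water fills in for the missing side chain in the alanine mutant. Better statistics won't establish the contact, though. Lysine's charge can act at a distance, and cysteine can offer zinc a bond that glutamate never made.

Your unchanged alanine curve deserves the most weight. Some sites tolerate losing a ligand, so it isn't decisive, but it puts the model in doubt. I would proceed as follows.

1. Rebuild the loop in several transporter conformations without imposed zinc bonds, and list other accessible candidates.
2. Change each to alanine, confirming surface expression and uptake.
3. Titrate from submicromolar to millimolar zinc beside wild type and a mutant lacking an essential ligand, which reveals background inhibition.
4. Seek a zinc-bound structure and measure each candidate's distance to the metal.

Experience varies between labs, so let those checks decide for your transporter. For now, the legend should say that the glutamate side chain is unnecessary for inhibition and its predicted contact is doubtful.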